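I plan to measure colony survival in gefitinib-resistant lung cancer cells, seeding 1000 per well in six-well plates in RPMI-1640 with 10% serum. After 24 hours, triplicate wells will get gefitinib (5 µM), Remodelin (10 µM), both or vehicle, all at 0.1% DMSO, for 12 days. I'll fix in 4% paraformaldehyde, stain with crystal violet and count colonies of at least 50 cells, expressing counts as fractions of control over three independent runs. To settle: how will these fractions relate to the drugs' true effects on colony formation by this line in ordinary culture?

The obvious reading is that each fraction estimates how much that treatment changes colony formation by this line. If vehicle wells average 200 colonies and treated wells average 100, the treatment has roughly halved the chance that a seeded cell grows into a colony of at least 50 cells in 12 days. Dividing by the control from the same run takes account of plating efficiency and much of the variation between runs.

The solvent could undo this, since the cells sit in DMSO for 12 days and ordinary culture contains none. DMSO can slow growth or kill cells, but for most cancer lines that becomes appreciable at roughly 0.5–1% and above. The 0.1% used here is five to ten times lower and is generally well tolerated over a colony assay. It is also the same in every well, including the combination, so any small cost is shared. If DMSO reduced colony formation by 5% throughout, the counts above would become 190 and 95, and the fraction would still be 0.5. To distort the result, the solvent would have to change the cells' sensitivity to a drug substantially, and there is no reason to expect that at this concentration.

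The obvious reading therefore holds. The fractions should match the true effects of 5 µM gefitinib, 10 µM Remodelin and their combination on colony formation, within the scatter of the three independent runs. Gefitinib alone should give a value near 1 if the line is fully resistant at that dose, and any clear fall with Remodelin or the combination can be attributed to the drugs.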